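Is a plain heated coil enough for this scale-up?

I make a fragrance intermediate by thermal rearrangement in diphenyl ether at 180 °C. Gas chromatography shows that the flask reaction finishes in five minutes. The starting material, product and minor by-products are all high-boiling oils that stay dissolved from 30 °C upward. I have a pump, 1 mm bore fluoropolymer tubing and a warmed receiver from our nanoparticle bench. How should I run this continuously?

Best answer: Most people would pump the solution straight through the hot coil, and here that is right. Single-phase flow gets into trouble when a reaction makes solids, such as ceria, that clog the channel. Co-feeding water and letting it boil can then help, apparently because steam drives the droplets along. Everything in your mixture stays dissolved, so there is no deposit to clear.

Set coil volume equal to flow rate times reaction time. At 0.5 mL/min, five minutes requires 2.5 mL, or about 3.2 m of your tubing. Confirm conversion by gas chromatography.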